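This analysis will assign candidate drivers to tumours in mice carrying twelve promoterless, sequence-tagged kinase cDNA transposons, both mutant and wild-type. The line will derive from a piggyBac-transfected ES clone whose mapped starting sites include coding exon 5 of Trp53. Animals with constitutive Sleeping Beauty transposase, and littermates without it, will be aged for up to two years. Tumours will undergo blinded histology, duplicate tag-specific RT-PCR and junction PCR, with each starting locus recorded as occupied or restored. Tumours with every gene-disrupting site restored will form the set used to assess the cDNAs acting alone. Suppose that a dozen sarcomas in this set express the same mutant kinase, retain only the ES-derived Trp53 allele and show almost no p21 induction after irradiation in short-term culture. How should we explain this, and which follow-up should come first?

The tempting explanation is that the mutant kinase drives sarcomas alone and suppresses p53 signalling. However, a kinase acting downstream gives no reason for twelve tumours to keep the same Trp53 homologue and lose the other. That pattern suggests that the retained, ES-derived allele is defective.

The step that the controls cannot see is the scoring of a site as restored. PiggyBac usually excises precisely, but mobilisation here is by Sleeping Beauty, which typically leaves a five-base footprint. Any piggyBac sequence outside the Sleeping Beauty repeats, along with the original target duplication, would also remain. Large remnants should alter the PCR product, but a few bases would pass as a normal empty site. In exon 5, which encodes part of the DNA-binding domain, a frameshift would abolish function, and even an in-frame insertion would probably damage it. Junction PCR would therefore report restoration, and RT-PCR would correctly report kinase expression, in a tumour without working p53. Littermates lacking transposase would not expose the error, because their site remains occupied.

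Footprints elsewhere could also add coding mutations, but coding sequence is only about 1–2% of the genome, and scattered hits would not explain this uniform phenotype. The exon 5 site is different because every excision from it risks scarring the same tumour suppressor.

The likeliest explanation is that these sarcomas are p53-deficient through an excision scar on one allele and loss of the wild-type allele, which accounts for the failed p21 response. The recurrent kinase may well cooperate with p53 loss, but has not been shown to act alone. The first follow-up should be to sequence across the exon 5 site in all twelve, before any kinase signalling work. Tumours should count as restored only with verified wild-type sequence, and testing sufficiency will require a line without the Trp53 insertion.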